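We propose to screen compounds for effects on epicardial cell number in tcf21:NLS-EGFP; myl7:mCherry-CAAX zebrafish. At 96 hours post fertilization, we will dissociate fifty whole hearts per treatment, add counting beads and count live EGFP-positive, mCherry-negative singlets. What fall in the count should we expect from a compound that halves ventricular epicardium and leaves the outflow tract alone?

Review. The count depends on a pass-or-fail filter whose rejects are never examined. If true cases of one kind fail disproportionately, changes in that kind are muted. Strict score thresholds on DNA microarrays have this defect, discarding real gains and losses that cover few probes.

Your undercounted kind is ventricular epicardium, some of which shows unexplained weak mCherry in these fish. The counted population probably leans toward the outflow tract, so expect a smaller fall than the true one. Purely for illustration, take 70 ventricular and 30 outflow cells. Your compound lowers the total by 35%. If the gate excludes half the ventricular cells in both groups, you would see about 27%, and might miss a hit.

The real excluded fraction is not established, so measure it before choosing a hit threshold. Image intact treated and control hearts with enough sensitivity for dim mCherry, counting single-positive and double-positive cells by region in individual confocal sections. Where the double positives prove epicardial, include them in the count, and report their fraction for every treatment.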